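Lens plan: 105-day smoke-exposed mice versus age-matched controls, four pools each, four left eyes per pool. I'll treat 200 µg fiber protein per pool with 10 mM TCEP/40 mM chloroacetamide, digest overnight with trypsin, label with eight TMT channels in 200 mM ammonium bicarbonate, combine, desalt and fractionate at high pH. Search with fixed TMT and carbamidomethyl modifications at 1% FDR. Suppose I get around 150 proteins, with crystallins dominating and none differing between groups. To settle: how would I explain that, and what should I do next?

Crystallins make up roughly 90% of soluble lens protein, so their dominance is expected. However, a fractionated sample should still yield many hundreds to thousands of proteins, so 150 suggests a technical loss.

The labeling buffer is the strongest suspect. TMT is an amine-reactive NHS ester, and ammonium bicarbonate supplies ammonia that consumes it. As a rough estimate, 100 µl of your buffer contains 20 µmol of ammonium and ammonia, against 0.3 µmol of peptide amines and 2 to 3 µmol of reagent in a standard vial. Even allowing for ammonia's lower reactivity, that should leave labeling badly incomplete. Your fixed TMT search would then miss unlabeled and partly labeled peptides, leaving mainly the fully labeled fraction of the most abundant proteins.

Using the same buffer everywhere doesn't make that error cancel. Each channel is a separate competition, so small differences in volume, pH or active reagent change the labeled fraction and add noise to the ratios. Normalization also cannot recover proteins that were never identified.

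A one-off labeling slip or poor instrument run could reduce coverage too, but it would have to affect most channels or fractions. That is much less likely than the buffer, which would cause the same failure in a repeat.

I would explain the result as probable TMT quenching, which leaves the effect of smoke unresolved. First, search the existing data with TMT variable on lysines and peptide N termini. Many additional unlabeled or partly labeled peptides would confirm the cause. Then label fresh digest, or retained digest after thorough desalting, in 100 mM TEAB or HEPES at pH 8.5. Check that each channel is more than 95% labeled, ideally about 99%, before quenching and combining. The existing mixture cannot be rescued by relabeling, because its untagged peptides have lost their sample identity.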